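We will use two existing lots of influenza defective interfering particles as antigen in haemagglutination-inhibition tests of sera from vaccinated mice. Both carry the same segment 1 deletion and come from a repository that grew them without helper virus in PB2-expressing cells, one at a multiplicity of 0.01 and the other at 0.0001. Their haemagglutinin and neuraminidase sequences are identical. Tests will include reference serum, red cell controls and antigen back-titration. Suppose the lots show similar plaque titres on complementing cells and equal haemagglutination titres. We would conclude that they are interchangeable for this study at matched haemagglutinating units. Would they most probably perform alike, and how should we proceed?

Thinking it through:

What does this test actually measure? It measures how well antibody stops particles from binding red cells. Replication plays no part. So I care mainly about the haemagglutinin and how much antigen goes into each well.

Could the different multiplicities matter? A higher multiplicity can favour additional defective genomes. That could change the share of particles able to form plaques on complementing cells. But both multiplicities are low. Similar plaque titres at equal haemagglutination titres also argue against a large difference. Even if internal genomes differed, I would not expect antibody to see that at the surface.

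Could the lots differ antigenically? Their haemagglutinin sequences are identical. Both grew in PB2-expressing cells, presumably the same line, so I expect similar glycosylation. Could neuraminidase contribute to red cell binding? It can in some strains. With identical sequences, I would expect any such effect in both lots.

Might one lot hold more antigen that absorbs antibody without agglutinating? Free haemagglutinin or debris could do that. But nothing here points to a difference large enough to shift a twofold dilution series. The reference serum should expose one, and back-titration will confirm the working dose. Nonspecific inhibitors in mouse serum should affect both lots equally.

Would they perform alike, then? Most probably, yes. I expect titres to agree within the usual single twofold dilution. I would treat the lots as interchangeable for this study and proceed as planned. Use four haemagglutinating units per 25 µl, your routine serum treatment and the controls already listed.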